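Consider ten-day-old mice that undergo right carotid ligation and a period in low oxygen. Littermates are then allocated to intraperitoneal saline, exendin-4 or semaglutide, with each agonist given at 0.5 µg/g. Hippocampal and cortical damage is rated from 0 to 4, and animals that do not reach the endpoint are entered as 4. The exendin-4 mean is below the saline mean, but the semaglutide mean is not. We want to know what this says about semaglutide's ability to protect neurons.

Let d be the fraction dying and S the survivors' mean score. The group mean is M = 4d + (1 − d)S. As a rough model, write S = U − P + H, where U is untreated injury, P is protection and H is extra damage from hypoglycaemia.

Semaglutide at this dose can lower glucose quickly and for at least a day in injured pups, raising d and probably H, whereas exendin-4 spares glucose. M can therefore match saline despite a large P, however many pups we use.

To recover P, we must address the other terms. Reporting d and S separately exposes mortality, but leaves H inside S. The crucial measurement is therefore blood glucose in every injured group, taken before treatment and 30 minutes, 2 hours and 24 hours afterwards. If it falls, we reduce H with a single lower dose, such as 0.25 µg/g, and oral glucose, starting at 2 mg/g and adjusted by remeasurement.

Changing both together cannot identify the cause, which remains unproven. We therefore cross saline and both doses with glucose or none. If glucose restores the original dose's advantage over equally supplemented saline, masking is supported.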